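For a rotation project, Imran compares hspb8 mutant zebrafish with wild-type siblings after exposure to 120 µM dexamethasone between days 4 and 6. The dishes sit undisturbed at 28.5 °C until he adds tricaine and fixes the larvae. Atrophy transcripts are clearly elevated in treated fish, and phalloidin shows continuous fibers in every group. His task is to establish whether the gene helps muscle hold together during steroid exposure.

These larvae went from a quiet dish into anesthetic without ever having to swim hard.

**Why does that matter?**

Phalloidin reveals fibers that have already come loose, whereas a weak fiber that is still anchored can look healthy. Without vigorous movement, there was probably too little pull to expose a difference between genotypes, despite the elevated transcripts.

**How can Imran expose one?**

He should repeat the treatment and end it with 60 minutes of free swimming at 39 °C, then anesthetize and fix immediately. Both genotypes need vehicle and unheated controls. Blinded to group, he should count stumps that have sprung back from somite borders and compare severity classes. As this timing is not widely validated, he should first tune it so that drug-treated wild types lose a few fibers and vehicle controls lose hardly any.

**Suppose the heated mutants then tear more. What can he conclude?**

If swimming was comparable and vehicle-treated mutants stay intact, the mutation increases steroid-dependent detachment under heat challenge. If vehicle-treated mutants also tear, at least some of their fragility exists without the drug.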